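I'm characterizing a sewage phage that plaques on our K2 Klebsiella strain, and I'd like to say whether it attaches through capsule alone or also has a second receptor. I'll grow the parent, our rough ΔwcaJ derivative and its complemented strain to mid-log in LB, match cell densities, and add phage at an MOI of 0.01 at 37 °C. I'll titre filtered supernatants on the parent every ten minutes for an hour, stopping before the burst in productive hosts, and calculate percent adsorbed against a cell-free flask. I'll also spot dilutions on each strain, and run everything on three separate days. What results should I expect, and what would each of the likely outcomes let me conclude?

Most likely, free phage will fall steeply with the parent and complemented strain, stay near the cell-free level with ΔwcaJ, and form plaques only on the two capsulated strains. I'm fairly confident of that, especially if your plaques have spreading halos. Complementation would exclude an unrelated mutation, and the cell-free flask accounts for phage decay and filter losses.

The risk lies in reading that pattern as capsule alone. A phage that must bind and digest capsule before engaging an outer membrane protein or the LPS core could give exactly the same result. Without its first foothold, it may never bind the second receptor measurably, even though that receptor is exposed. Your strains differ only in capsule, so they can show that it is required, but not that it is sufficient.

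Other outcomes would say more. Suppose free phage keeps falling in the ΔwcaJ flask. Could that happen with no second receptor at all? It could if some capsular material remained, because at an MOI of 0.01 even sparse binding sites would outnumber the phage, and neither roughness nor complementation excludes them. Whether this deletion leaves any cannot be settled by argument. Limited experimental evidence suggests that large polysaccharide can persist, along with adsorption that builds over an hour. The link is only a correlation and findings are mixed between laboratories, so your own derivative needs examining.

Go ahead with the time courses and spots, including one independent capsule mutant, and look for large polymer in each strain on an alcian blue gel. Treat binding that accompanies such polymer as possibly capsular, and pursue a second receptor if binding survives without it. If the mutants bind nothing and complementation restores binding, report capsule-dependent adsorption with a later receptor still possible.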